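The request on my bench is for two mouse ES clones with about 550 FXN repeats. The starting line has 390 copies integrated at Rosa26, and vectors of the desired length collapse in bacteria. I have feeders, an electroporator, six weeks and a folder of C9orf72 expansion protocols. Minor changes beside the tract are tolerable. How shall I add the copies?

I need the cells to manufacture sequence, and my only instructions were written for another motif. Repair can treat identical damage differently in different repeats, so the mildest option in one setting may be fruitless in another. The folder will favour nicking, which lengthens C9orf72 while protecting the flanks. At triplets, specifically FXN and TCF4, it can produce no detectable expansion, for reasons not understood. That could cost me all six weeks.

I'll begin with a single wild-type Cas9 break in unique sequence about 15 bp from the tract. Two million cells get 120 pmol of protein precomplexed with 230 pmol of guide, with no donor. They go onto feeders, then gelatin two days later, and I'll pick 300 colonies on day ten. Most should be unchanged, and perhaps nine should gain 100–240 copies, a range that covers my target. That 3% rate is uncertain and isn't reproduced everywhere, so I'll check it on the first plate with untreated subclones alongside. Candidates from PCR will get long-read confirmation and sequencing of both flanks.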